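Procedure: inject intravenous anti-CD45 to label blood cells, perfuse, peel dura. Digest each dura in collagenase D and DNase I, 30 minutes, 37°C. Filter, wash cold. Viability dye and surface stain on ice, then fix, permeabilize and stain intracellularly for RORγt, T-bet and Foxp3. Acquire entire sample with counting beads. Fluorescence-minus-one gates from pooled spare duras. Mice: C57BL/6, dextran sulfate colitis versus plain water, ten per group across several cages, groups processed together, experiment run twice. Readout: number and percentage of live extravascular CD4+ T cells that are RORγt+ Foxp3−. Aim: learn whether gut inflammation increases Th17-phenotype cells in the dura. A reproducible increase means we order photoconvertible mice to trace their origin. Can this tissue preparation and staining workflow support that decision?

What I would actually count is a CD4+ T cell that survives digestion, lacks the intravenous label and stains for RORγt but not Foxp3. Could colitis raise that count without changing the dura? Circulating Th17 cells may increase, but perfusion and the CD45 label both guard against blood carryover. RORγt+ regulatory cells are removed by Foxp3. Innate lymphoid cells fall outside a T cell gate, and dural γδ T cells are overwhelmingly CD4-negative. The percentage could rise because other CD4 cells leave, but the bead counts would expose that.

Could I miss a real increase? Dural vessels are fenestrated, so injected antibody might reach some tissue cells. However, labeling leads straight into perfusion, leaving little time for something as large as IgG to escape, and any labeled cells remain visible in the data. Collagenase D has low contaminating protease activity, so thirty minutes should spare CD4 and the T cell markers. The viability dye goes on before fixation, as it must. RORγt detection needs no restimulation, and a brief digest followed by cold handling gives little opportunity to lose the protein.

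Scarcity is my next concern, since I expect perhaps tens of target cells per dura. A count of 25 carries about 20% sampling error, which shrinks to roughly 6% for a mean of ten mice. Animal variation will probably matter more, and acquiring the whole sample preserves what precision is available. RORγt staining can be dim, but the fluorescence-minus-one gates come from the right tissue, and processing the groups together keeps staining drift from tracking treatment. Several cages and a second run protect against a cage or day effect.

An increase would not tell me whether the cells came from the gut or expanded locally, but that is what the photoconvertible mice are for. The workflow can support the decision to order them, and I would run it as written.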